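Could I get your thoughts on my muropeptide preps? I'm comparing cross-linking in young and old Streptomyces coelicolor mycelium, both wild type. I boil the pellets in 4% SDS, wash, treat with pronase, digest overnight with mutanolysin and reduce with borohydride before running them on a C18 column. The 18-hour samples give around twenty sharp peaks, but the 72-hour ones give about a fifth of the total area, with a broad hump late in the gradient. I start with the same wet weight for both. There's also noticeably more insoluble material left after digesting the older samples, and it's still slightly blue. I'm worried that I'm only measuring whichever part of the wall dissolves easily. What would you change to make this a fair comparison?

Your worry is justified, and I wouldn't compare cross-linking from these runs yet. My best bet is that the older walls are incompletely digested because they carry more teichoic acid and other attached polymers, which your protocol doesn't remove. Fragments still attached to these polymers, or incompletely cleaved glycans, could explain the hump. The blue is almost certainly actinorhodin, which may also contribute and shows that the walls aren't clean.

Break the mycelium by bead beating or sonication so reagents can penetrate the dense pellets, then repeat the SDS boil. Wash until detergent-free, since SDS inhibits mutanolysin, and extract remaining pigment with acidified methanol. Treat with amylase, DNase and RNase before pronase, then boil and wash again. Strip the attached polymers with 1 M HCl for four hours at 37°C and wash to neutrality. The alternative is 48% hydrofluoric acid for 48 hours at 4°C, but only if your lab is trained and equipped for it. Treat both ages identically.

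Freeze-dry the purified walls and digest equal amounts, around 1 to 2 mg, because wet weight includes varying amounts of water, storage material and dead hyphae. Use about 100 units of mutanolysin per mg at pH 5.5 to 6 and 37°C overnight with mixing, then add a second dose for another night.

For a quick diagnosis, split one old prep, acid-strip half, and digest both alongside an enzyme-free blank. More sharp peaks after stripping implicate attached polymers, while a hump that absorbs visible light points to pigment. If redigesting the residue releases more peaks, digestion was incomplete.

To show that the comparison is fair, acid-hydrolyze the supernatant and residue and measure muramic acid or diaminopimelic acid in each. Aim for similar solubilization, ideally above 90%, then compare relative peak areas across at least three independent cultures. If old walls remain resistant, try adding lysozyme, and report cross-linking for the soluble fraction alongside the percentage released.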